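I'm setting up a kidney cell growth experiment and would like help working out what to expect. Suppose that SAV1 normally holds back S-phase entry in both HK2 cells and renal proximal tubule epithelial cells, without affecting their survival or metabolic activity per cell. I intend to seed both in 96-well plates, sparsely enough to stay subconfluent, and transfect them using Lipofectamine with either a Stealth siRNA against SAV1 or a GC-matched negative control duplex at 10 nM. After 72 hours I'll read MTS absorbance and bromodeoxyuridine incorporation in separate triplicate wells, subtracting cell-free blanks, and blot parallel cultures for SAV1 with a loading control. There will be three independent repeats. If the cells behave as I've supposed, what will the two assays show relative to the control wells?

Let's trace the effect from the siRNA to the plate reader. Some duplex stays in the medium or in endosomes, but 10 nM is ordinarily enough to deplete the message. Existing SAV1 protein then has to decay or be diluted by division, which takes roughly a day or two. Could that leave too little time, particularly in the primary cells, which may transfect less well and grow more slowly? Knockdown would have to be poor or very late to erase the effect, and the blot would reveal poor depletion. More likely we get one or two days with the brake loosened.

More cells now enter S phase. BrdU goes into their new DNA, unincorporated label washes away, and the antibody detects what remains after fixation and denaturation. Because survival is unchanged, we have no reason to lose labelled cells selectively. The signal per well rises through both a larger labelled fraction and, eventually, more cells.

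Those cells go on to divide, and they reduce MTS to a soluble formazan that stays in the medium we read. Blanks remove the background, and with activity per cell unchanged, absorbance follows cell number. Could a ceiling hide the increase? The wells stay subconfluent, so controls cannot catch up through crowding, and sparse cultures should remain in the linear range with an ordinary incubation. As a rough illustration, shortening the doubling time from 36 to 28 hours over the final 48 hours gives about 30% more cells. Both arms receive lipid and duplex, so they share the burden of transfection.

We should therefore see higher BrdU incorporation and higher MTS absorbance with SAV1 siRNA than with the control duplex in both cell types, alongside a weaker SAV1 band. The MTS rise will probably be the smaller one, because extra cells accumulate only after the extra DNA synthesis.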